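A hasty reader, seeing cells signal strongly after losing most of a receptor, would decide that the receptor hardly matters. With US28, which signals without any ligand, that would be wrong. Even amounts invisible on a blot can give a substantial response, probably because very little receptor keeps the downstream machinery almost fully occupied.

Now take immunology. Chloroquine can reduce the number of molecules with which dendritic cells display antigen. Yet supply plenty of ready-made peptide, and T cells respond normally, probably because they still see all they need. In both cases we are watching something that a fraction of the system can sustain.

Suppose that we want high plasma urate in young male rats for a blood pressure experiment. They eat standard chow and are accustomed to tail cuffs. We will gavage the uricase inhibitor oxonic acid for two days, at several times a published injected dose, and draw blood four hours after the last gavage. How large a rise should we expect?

Once again we are removing some of an activity and counting on a distant quantity to follow. Where there is capacity in reserve, it may barely stir. Uricase corresponds to the receptor or the display molecules, and urate disposal to the response that carries on. If we predict a doubling, we risk studying blood pressure in rats with ordinary urate.

For rats this is only a suspicion, and even in mice laboratories disagree. In chow-fed ICR mice, 1.5 g/kg orally twice daily for one to three days can leave four-hour urate near saline values, probably because inhibition is incomplete. Adding the precursor inosine brings it to only about 120 µM. Yet in Kunming mice, 250 mg/kg daily for a week can raise it unaided, with kidney injury.

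So don't calculate your answer from the injected dose. Pilot saline against inhibitor in your rats, sampling at about one, two, four and eight hours. If nothing rises, test added inosine or longer dosing, with kidney checks, before measuring any pressures.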